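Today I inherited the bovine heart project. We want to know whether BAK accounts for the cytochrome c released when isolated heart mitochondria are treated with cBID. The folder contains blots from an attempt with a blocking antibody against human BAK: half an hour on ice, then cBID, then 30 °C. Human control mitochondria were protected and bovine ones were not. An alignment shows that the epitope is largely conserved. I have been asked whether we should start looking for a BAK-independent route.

I can't infer another route until I know that the antibody was on bovine BAK when cBID arrived. It might bind this ortholog slowly, and the only head start it got was in the cold. Activation could then have outrun it. Neither the human control nor the alignment tells me that rate.

So my priority is a pre-incubation at 30 °C before cBID. I'll start with 30 minutes at 0.1 mg/mL, run both species, and keep parallel tubes on ice. Just before activating, I'll take samples for native gel shift. If temperature is the problem, bovine binding and protection should increase together.

I also need equally warmed tubes without cBID, with and without antibody. If these heart mitochondria leak during the extra warm period, I'll need another approach.

Should protection be partial, I'll extend the incubation until binding levels off, then raise the dose.

Support for this effect is limited, and I don't know that it applies to cattle. For now I'll mark the old blots "inconclusive, pre-incubated on ice only."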